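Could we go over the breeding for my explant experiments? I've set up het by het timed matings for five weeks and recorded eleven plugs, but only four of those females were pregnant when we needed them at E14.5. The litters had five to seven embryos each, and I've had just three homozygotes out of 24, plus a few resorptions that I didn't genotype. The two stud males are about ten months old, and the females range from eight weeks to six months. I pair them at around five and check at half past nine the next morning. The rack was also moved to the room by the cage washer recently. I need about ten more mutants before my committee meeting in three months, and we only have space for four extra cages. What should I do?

I would move the rack somewhere quiet and bring in young males now, as you haven't time to test each separately. Your main problem is four pregnancies from eleven plugs, when you would hope for about eight. Cage washer noise and vibration are my first suspect, especially if failures followed the move, then an ageing stud or the older females. Three homozygotes out of 24 is still compatible with chance.

Ten mutants means about seven litters at Mendelian ratios, or fourteen at your observed rate. Plan for fourteen, which takes roughly twenty plugs if fertility recovers.

1. Ask for the move this week, even if only for your breeding cages, and allow a week or two for settling.
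2. Sort the eleven plugs by male, female age and date. Failures concentrated on one male would single him out.
3. Use three extra cages for singly housed het males aged two to five months, and the fourth for plugged females. Keep whichever old stud has sired well.
4. Use females aged eight to sixteen weeks, give them soiled male bedding three days beforehand, and pair those in proestrus or oestrus. Aim for three plugs weekly. If hets are scarce, breed replacements now, though they will arrive only around your deadline.
5. Keep pairing at five, but check by eight, since plugs can fall out.
6. Weigh females at plugging and at E8.5 to E10.5. A gain of about 2 g or more suggests pregnancy, and clear failures can be paired again.
7. Genotype resorptions where you can recover embryonic tissue cleanly. If homozygotes remain near one in eight after about sixty embryos, check E11.5 to E12.5 for earlier loss.

Review after four weeks. If fewer than half the plugs are taking, ask your transgenic facility about IVF with embryo transfer, which gives several precisely timed litters together. Enquire about their lead time now so that option stays open.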